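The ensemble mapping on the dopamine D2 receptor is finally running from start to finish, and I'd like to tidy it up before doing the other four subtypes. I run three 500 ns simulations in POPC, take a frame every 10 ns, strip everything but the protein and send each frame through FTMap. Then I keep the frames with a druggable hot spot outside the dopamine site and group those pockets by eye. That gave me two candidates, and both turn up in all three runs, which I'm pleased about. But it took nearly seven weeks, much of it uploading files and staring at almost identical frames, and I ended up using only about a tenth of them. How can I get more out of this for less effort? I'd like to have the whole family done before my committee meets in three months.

Cluster the frames before mapping them, and send only the representatives to FTMap. You're mapping about 150 frames per receptor, and 15 to 25 well-chosen ones will probably tell you the same thing.

Pool the three runs, align on the transmembrane helices and track the cavities with MDpocket, which is free and runs locally, so you can afford a frame every nanosecond. Then cluster on the heavy atoms of the residues lining each candidate region, using gmx cluster with the gromos method and a starting cutoff of 1 to 1.5 Å. Whole-protein RMSD would mostly sort loop motions. Take the centre of each major cluster, plus a few of the most open frames so that rare pockets survive.

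Replace the grouping by eye with a script that lists the residues within 4 Å of each hot spot and groups sites by overlap, starting at about 50% shared residues. Use Ballesteros-Weinstein numbers from GPCRdb so that pockets compare directly across subtypes. For each, report hot spot rank and strength, how often it's open and how many runs show it. That puts the frames you've been discarding to work too.

If "druggable" means the usual 16 probe clusters, drop that filter. Real intrahelical and intracellular GPCR pockets often score lower, probably because the orthosteric and lipid sites compete for probes. Rescore your existing D2 output, keeping pockets that rank in a frame's top three, alone or after summing adjacent hot spots in the same cavity. Run FTSite on the representatives and keep its top three too. This may admit false positives, so still require recurrence across runs.

Test the clustering on D2 first, where you already have the full set of maps. If the reduced set recovers both candidates and any new ones, freeze the settings. If it misses one, tighten the RMSD cutoff or add more open frames. Should uploading still be the bottleneck, ask the FTMap developers about batch access or a local version.

Start the other simulations now, since 6 microseconds of MD may become your slowest step. Keep the three replicates, as they're what makes your result convincing, and match the activation state to D2 where you can. Allow two weeks for scripting while they run, then about a week per subtype, which leaves a month or so for overruns and writing. If computing time gets tight, do D3 and D4 first, because they bear most directly on selectivity for your D2 pockets.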